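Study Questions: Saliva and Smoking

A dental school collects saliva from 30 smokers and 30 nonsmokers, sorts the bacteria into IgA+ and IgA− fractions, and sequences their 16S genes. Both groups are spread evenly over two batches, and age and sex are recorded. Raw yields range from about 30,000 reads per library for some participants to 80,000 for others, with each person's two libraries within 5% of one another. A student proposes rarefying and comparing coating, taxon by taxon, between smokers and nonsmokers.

Proceed with the student's proposal, using the usual adjustment for batch, age and sex.

**Question 1. Why is rarefaction an adequate treatment of depth in this case?**

Extra care is needed when a person's IgA+ and IgA− libraries differ substantially in raw depth. That gap can leave a mark on coating scores after both are subsampled equally, although its mechanism and typical size remain unsettled. In such data, one records log2(IgA+ reads / IgA− reads) beforehand, tests its effect and adds it to the model.

These pairs match within 5%, which confines that quantity to roughly −0.07 to 0.07. There is practically no imbalance to adjust for. The spread from 30,000 to 80,000 reads lies between participants and gives neither fraction an advantage over its partner.

**Question 2. How should the comparison be carried out?**

Subsample all libraries to a common depth that retains the smallest. Exclude any taxon undetected in 75% or more of the samples in either batch. Add a pseudocount to the IgA+ and IgA− relative abundances to obtain pos and neg, and calculate:

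index = −(log pos − log neg) / (log pos + log neg)

For the overall comparison, apply PERMANOVA to Euclidean distances between participants' profiles, entering batch before smoking and restricting permutations to within batches. For each taxon, fit index ~ smoking + batch + age + sex, and apply a false discovery rate correction.

**Question 3. What should be verified before a taxon is reported?**

Obtain a bootstrap interval, since the index departs strongly from normality, and confirm that the smoking effect points the same way in both batches. See whether it persists when zero counts are left out, because tiny pseudocounts exaggerate chance absences. Abundance also affects the index, so repeat the comparison with log2(pos/neg) and a pseudocount equal to half a read. Consider contamination if an environmental organism appears IgA-negative and fluctuates by batch. Taxa passing these routine checks can be reported as differently coated in smokers.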